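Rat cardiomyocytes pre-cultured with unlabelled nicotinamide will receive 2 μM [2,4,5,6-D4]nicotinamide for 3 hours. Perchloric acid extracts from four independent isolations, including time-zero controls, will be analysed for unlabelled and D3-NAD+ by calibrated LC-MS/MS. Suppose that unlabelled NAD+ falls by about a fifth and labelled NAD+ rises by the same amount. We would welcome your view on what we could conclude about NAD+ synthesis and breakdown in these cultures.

Let's draw the pool as 100 units at time zero. Three hours later we have about 80 old units and 20 new ones, and we need to ask whether that exchange fairly represents normal turnover.

We might first worry that deuterium slows the enzymes. Large isotope effects arise when the bond to deuterium is broken, but salvage and NAD+ cleavage make and break bonds at the ring nitrogen and elsewhere, leaving the ring C–D bonds intact. We would expect secondary effects of roughly a few percent, far too small to change the picture. Our breakdown measurement also follows unlabelled molecules, so it is free of any direct isotope effect.

Next, we feed D4 but measure D3, so could we be missing product? Dehydrogenases add and remove hydride at position 4, which washes out that deuterium while leaving the other three. An isotope effect can slow this step, but redox cycling is much faster than turnover of the pool. D3 should therefore dominate, and the match between D3 gained and unlabelled NAD+ lost argues against a substantial uncounted D4 pool.

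Finally, some released unlabelled nicotinamide will be salvaged, and some new NAD+ will be degraded before harvest. Both make our rates a little low. Exchange with the tracer in the medium should limit recycling, and with only a fifth of the pool replaced, the correction for degraded label is about 10%.

We can conclude that these cardiomyocytes continuously make NAD+ from nicotinamide and break it down at about the same rate, keeping the pool steady. Each flux is roughly 7% of the pool per hour. Assuming one well-mixed pool, −ln(0.8)/3 gives about 0.074 per hour, or a half-life of roughly nine hours. This is a whole-cell average under these culture conditions, and it does not identify which enzymes consume the NAD+.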